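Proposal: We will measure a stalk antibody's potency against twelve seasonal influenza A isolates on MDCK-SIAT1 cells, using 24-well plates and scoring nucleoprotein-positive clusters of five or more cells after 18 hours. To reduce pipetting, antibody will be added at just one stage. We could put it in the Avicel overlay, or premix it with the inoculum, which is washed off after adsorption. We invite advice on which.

Review: The endpoint accumulates over successive rounds of infection, and the options cover different portions of that time. A treatment confined to the start misses whatever it could have done afterwards.

Premixing sounds natural for a fusion blocker, but it leaves spread unopposed. Antibody in the overlay can hold an infection below five cells, probably by binding fresh HA on infected cells. Premixing alone could therefore understate potency across your panel, perhaps tenfold.

Choose the overlay, at the full final concentration. It can give essentially the same EC50 as continuous exposure, with no preincubation at all. Since this is established for only one antibody, first compare both options with continuous exposure in triplicate, on an isolate of each subtype. Adopt overlay-only dosing if its EC50 ratio to continuous exposure is near one, and otherwise dose at both stages.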